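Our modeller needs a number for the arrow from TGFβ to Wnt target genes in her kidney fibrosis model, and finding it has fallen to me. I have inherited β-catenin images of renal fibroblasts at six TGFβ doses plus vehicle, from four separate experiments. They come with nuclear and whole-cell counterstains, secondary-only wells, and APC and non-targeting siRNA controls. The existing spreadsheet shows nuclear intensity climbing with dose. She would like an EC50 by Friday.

A quick fit could give her an EC50 for β-catenin accumulation and put an arrow in the model that does not exist. Fibroblasts exposed to TGFβ can gain β-catenin in every compartment, even the so-called active form, while canonical transcription fails to rise.

I therefore need to return to the images and measure the cytoplasm, meaning each cell outline minus its nucleus. For each cell I will calculate R = (N − Bn) / (C − Bc), where N and C are the nuclear and cytoplasmic means and Bn and Bc are their secondary-only backgrounds. I will plot each experiment's median R against dose, relative to its own vehicle, with N and C underneath.

APC knockdown must raise R for me to trust the measurement. If TGFβ raises N and C but leaves R steady or slightly reduced, I will tell her these images cannot support that arrow.

The literature is divided, and R might overlook a weak response. Before she fixes any parameter, I will request AXIN2 measurements across the doses at constant serum.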